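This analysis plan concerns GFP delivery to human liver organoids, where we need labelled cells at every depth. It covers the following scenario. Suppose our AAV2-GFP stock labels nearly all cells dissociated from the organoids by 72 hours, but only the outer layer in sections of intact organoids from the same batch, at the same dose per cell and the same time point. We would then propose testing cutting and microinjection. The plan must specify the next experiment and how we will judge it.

We will keep the AAV2 stock and work on penetration. Serotype deserves first suspicion when labelling is weak and the vector's ability to transduce exposed cells is in doubt. In human stem-cell-derived kidney cultures, for example, AAV2 performs poorly in both organoids and monolayers, and AAV6 labels both broadly. In our scenario, however, the stock labels nearly all dissociated cells at the same dose. It already works on these cells when it can reach them, so access is the right thing to improve.

1. We will allocate organoids of similar size and age at random to intact exposure in medium, cutting followed by exposure, or microinjection. Each handling method will have a control without vector to reveal background fluorescence and damage.

2. We will estimate cell numbers from spare organoids and hold the stock and vector genomes per cell constant. Dissociated cells will serve as a positive control in each run.

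3. At 72 hours, we will fix and section the organoids, stain the nuclei and co-stain for hepatocyte and cell-death markers. Whole-organoid brightness will not be an endpoint, because a bright shell can conceal a dark centre.

4. An analyst blinded to treatment where feasible will count GFP-positive cells by depth, using thresholds set on the controls. The primary outcome will be the labelled fraction in the core. For cut organoids, we will record distance from both the original surface and the cut face.

5. We will treat each organoid as one observation, repeat the experiment across independent batches, and report differences from intact exposure with confidence intervals that account for batch. We will report cell death and tissue structure alongside labelling.

We will adopt the simplest delivery method that clearly increases core labelling while preserving the tissue, and continue with our present AAV2 stock.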